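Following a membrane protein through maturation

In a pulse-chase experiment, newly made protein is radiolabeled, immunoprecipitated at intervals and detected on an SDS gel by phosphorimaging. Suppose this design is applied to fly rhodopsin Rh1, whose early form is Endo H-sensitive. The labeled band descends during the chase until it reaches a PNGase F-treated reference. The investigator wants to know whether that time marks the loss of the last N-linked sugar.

Arrival at a reference position cannot exclude a remaining sugar unless the gel resolves that difference. This is true however the bands are detected. Without such resolution, the apparent endpoint might mark only the trimming of the glycan to a remnant.

Two enzymes provide the necessary standards. Endo H leaves one GlcNAc per site, whereas PNGase F removes the entire glycan. On Western blots, the Endo H product of Rh1 can lie slightly higher. The retained sugar is the likely cause, but PNGase F also converts the attachment asparagine to aspartate, and the extra charge could contribute part or all of the difference. Evidence is scant and separation varies with the gel, so it must be established in the system used for the chase.

Begin with labeled, Endo H-sensitive protein from an early time point or a glycan-processing mutant. Denature it, reserve an untreated portion, and digest separate portions to completion with each enzyme. Supply nonionic detergent before PNGase F to relieve inhibition by SDS. Adjust all samples to the same final buffer and stop the reactions.

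Next comes the decisive test. Run the untreated portion, the two digests and a blend of both in adjacent lanes, in duplicate. A reproducible pair of bands in the blend demonstrates that the products are resolved.

If they are, run the late chase samples beside both standards, and digest portions of those samples with each enzyme. A band that coincides with the PNGase F standard and responds to neither enzyme is consistent with having no N-glycan. Where sugar must be distinguished from charge, include asparagine-to-glutamine and asparagine-to-aspartate site mutants. Mobility is not chemical proof, so confirm an important assignment by mass spectrometry of unlabeled mature protein.

If the blend yields one band, try to improve the separation. Until it resolves, report the time at which the mobility shift ends, and do not call it the time of complete deglycosylation.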